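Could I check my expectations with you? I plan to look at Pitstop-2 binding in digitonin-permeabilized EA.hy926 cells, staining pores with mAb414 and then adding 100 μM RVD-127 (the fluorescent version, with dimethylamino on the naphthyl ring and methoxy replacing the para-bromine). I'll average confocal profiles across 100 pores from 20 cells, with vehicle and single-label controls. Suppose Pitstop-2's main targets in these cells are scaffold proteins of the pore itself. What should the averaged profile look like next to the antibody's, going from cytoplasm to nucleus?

My first thought is that you should see one RVD-127 peak at the nuclear envelope, on top of the mAb414 peak. The antibody recognises FG nucleoporins on both faces and in the channel, and the scaffold sits in the middle. Those positions span only around 100 nm, well inside a confocal resolution of roughly 200 to 250 nm.

What could undo that is the derivative no longer binding what Pitstop-2 binds. But there is no bulky fluorophore or linker here. The sulfonamide, thiazolone and aromatic framework are intact, methoxy is broadly similar in size to bromine, and dimethylamino is a small addition. Affinity could shift, but complete loss of binding at 100 μM seems the less likely outcome, so I wouldn't change the prediction for it.

I'd stay with the first reading, then. Moving inward from the cytoplasm, both signals should rise together, peak at nearly the same position and fall into the nucleus, with similar widths. Any offset should be a few tens of nanometres at most.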